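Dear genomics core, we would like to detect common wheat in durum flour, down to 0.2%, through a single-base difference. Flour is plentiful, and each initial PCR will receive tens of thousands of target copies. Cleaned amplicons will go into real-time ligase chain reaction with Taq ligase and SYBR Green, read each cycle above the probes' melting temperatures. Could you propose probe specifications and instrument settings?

Dear colleagues, trace assays often founder on too few copies of the minor sequence, but your input should supply dozens even at 0.2%. We would give more thought to the reading, since it takes place in a mixture that is still able to react. Heat reduces pairing between strands, yet an enzyme may capture the brief encounters that remain, and cycling multiplies the results.

For you, that would mean common-wheat product appearing in pure durum reactions. With the blank raised, lightly adulterated flour would look authentic.

Ligation of this kind is probably why a read 5–10°C above predicted probe Tms can still hurt LCR, where detection and quantification limits may triple with a hold just ten seconds longer. We would need to verify the effect for your target.

Please order two adjacent probes per strand, one with a Tm of 65–67°C and the other 69–70°C, giving a product that melts at least 10°C higher. We will ligate for 6 seconds at 54°C and try reads of 15, 20 and 30 seconds. Send known mixtures and about 25 pure durum samples, so that we can calculate limits for each and adopt the shortest read that performs reliably.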